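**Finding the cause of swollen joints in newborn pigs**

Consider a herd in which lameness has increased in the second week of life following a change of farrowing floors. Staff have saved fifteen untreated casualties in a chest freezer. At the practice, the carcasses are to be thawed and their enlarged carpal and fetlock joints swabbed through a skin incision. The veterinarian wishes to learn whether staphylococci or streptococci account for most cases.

The customary preparation is a quick searing, but this does not sterilize thawed skin. Organisms persist in hair and folds, enter with the blade and can make a skin resident such as *Staphylococcus hyicus* seem more important than it is.

**Treating the cleaned skin with 70% alcohol before searing** can cut mixed growth by about half. Once the alcohol has evaporated and flammable supplies are out of reach, apply the flame for 2–4 seconds. Enter with an unused sterile blade, swab the synovium without contacting the cut skin, and submit the swab in Amies medium the same day.

Because contamination remains common, start each carcass with an outwardly normal opposite joint, prepared identically. Such controls occasionally conceal infection, but they show what grows without visible disease. An isolate is most credible when it is a recognized pathogen, grows pure and in quantity from damaged joints, and is uncommon in controls.

The size of the benefit is uncertain. Monitor the share of mixed cultures by joint type in both groups, and consider aspirating freshly euthanized piglets if it remains high.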